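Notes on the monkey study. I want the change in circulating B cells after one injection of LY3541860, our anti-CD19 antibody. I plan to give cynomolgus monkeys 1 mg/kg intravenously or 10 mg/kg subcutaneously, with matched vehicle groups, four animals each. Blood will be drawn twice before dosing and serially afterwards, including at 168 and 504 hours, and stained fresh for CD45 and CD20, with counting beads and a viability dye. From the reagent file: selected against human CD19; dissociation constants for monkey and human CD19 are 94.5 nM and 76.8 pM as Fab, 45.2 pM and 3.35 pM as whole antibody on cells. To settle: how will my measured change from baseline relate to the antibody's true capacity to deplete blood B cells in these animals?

Let's start with what we count: viable CD45-positive, CD20-positive cells per volume of blood. The drug binds CD19, so it doesn't compete with our stain, and internalising CD19 won't by itself make a B cell invisible. The beads give absolute numbers, so changes in other leukocytes can't mimic depletion. If the antibody cannot deplete at all, we should see counts wandering around baseline much as they do with vehicle.

Could we get that same flat line because monkey CD19 is bound too weakly? The Fab binds about 1,200-fold less tightly than it does to human CD19, but we inject a bivalent antibody, and on cells the gap is about 13-fold, with a monkey constant of 45 pM. In roughly 40 mL/kg of plasma, 1 mg/kg gives an initial 25 µg/mL, or 170 nM, several thousand times that constant. With ordinary IgG distribution and clearance, we would roughly expect tens of nanomolar at one week and several nanomolar at three. Target-mediated clearance could shorten the low-dose tail, but levels must fall about 400-fold from the peak just to reach 90% occupancy. The subcutaneous dose gives several times more exposure, and blood depletion usually takes only hours to days, so inadequate binding is an unlikely explanation for a negative result.

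We could also lose cells from blood through redistribution. Handling effects should appear in the vehicle groups, and a brief antibody-induced dip should resolve in our serial samples. A modest lasting fall would be harder to assign, but would look quite different from the near-emptying caused by an effective depleter.

So the change from baseline, compared with vehicle, should fairly reflect the antibody's capacity to deplete blood B cells in these monkeys. A deep fall persisting at 168 and 504 hours supports depletion, while counts that track vehicle mean little or no depleting activity at doses expected to saturate CD19.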